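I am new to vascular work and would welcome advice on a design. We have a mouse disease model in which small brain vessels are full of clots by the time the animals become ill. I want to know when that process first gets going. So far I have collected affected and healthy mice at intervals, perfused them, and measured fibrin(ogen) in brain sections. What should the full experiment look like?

Time the onset in brains that have not been flushed, ideally in living mice, and leave out any heparin. Clots can begin as fleeting, mobile aggregates. Perfusion spares only anchored material, so your present sections tend to date a later stage, however carefully the healthy controls are matched.

Begin with affected and healthy animals well before illness appears. Two days and one day ahead of imaging, give each an intravenous 100 µL dose of green fluorescent fibrinogen (1.5 mg/mL). For the plasma channel, administer 2% Evans blue intraperitoneally at 4 mL/kg.

Next, thin the skull of the anaesthetised mouse, stopping often to cool it with fluid. Gather two-photon stacks from four to six locations and run 15–45-minute time series, since a snapshot can miss a passing clot. Aggregates stand out brightly from dim plasma fibrinogen. Classify them as moving or stationary, and log any dark vessel segments without flow as possible unlabelled clots. Finish by perfusing and staining those brains to see whether the sections retain what you watched.

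If you lack the microscope, or need regions below the superficial cortex, include an unperfused group at each interval. Decapitate under deep anaesthesia, quickly remove and bisect the brain, and fix it by immersion in cold 4% paraformaldehyde for roughly 24 hours before cryoprotecting. Fibrinogen antibodies will also label trapped plasma, so accept only distinct aggregates backed by a platelet or fibrin-specific stain. Set the cutoff on healthy unperfused brains that waited equally long for fixative, as blood also clots after death.

Finally, analyse by animal, with each preparation against its own controls. State when coagula first appear and when deposits first resist flushing. Move the sampling earlier if your first point is positive.

Support for this is still modest, and the immersion route needs a pilot. Turnover or low power could also hide early clots, but an early rise seen only in unflushed brains would point towards washout.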